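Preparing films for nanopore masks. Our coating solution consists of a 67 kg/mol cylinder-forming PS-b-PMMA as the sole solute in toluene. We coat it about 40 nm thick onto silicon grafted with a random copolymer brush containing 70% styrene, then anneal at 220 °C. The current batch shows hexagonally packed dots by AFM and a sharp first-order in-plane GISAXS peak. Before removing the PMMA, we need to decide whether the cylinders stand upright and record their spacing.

1. Read the formulation first, because it decides whether the usual brush rule applies. When roughly half a film is homopolymer of about 1 kg/mol, cylinders can lie flat on this brush, probably because short chains gather at the substrate and change which arrangement is favored. This film contains only copolymer, so proceed as usual.

2. Expect vertical cylinders. A brush with about 70% styrene is the standard choice for standing up PMMA cylinders in neat PS-b-PMMA, and the hexagonal dots agree with that expectation.

3. Take the first-order in-plane peak as q*. Upright cylinders have their hexagonal lattice in the film plane, so the peak position needs no orientation correction.

4. Record the row spacing as 2π/q* and the center-to-center distance as 4π/(√3 q*). Compare the latter with the distance between neighboring AFM dots to catch calibration errors.

5. Remove the PMMA by the normal procedure. Inspect a cleaved piece during routine quality control, since a mask needs pores that reach the bottom of the film.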